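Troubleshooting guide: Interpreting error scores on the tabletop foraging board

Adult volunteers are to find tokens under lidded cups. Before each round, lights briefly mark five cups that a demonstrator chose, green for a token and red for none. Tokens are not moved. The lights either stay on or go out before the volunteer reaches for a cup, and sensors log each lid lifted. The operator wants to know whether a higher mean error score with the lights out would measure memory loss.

A person who lifts exactly the demonstrated cups, red ones included, collects errors while remembering every location. Roughly one adult in seven habitually copies like this once a demonstration is hidden, and few do while it is visible. A mean spreads their errors across everyone and resembles general forgetting. This is established for timed grid searches with one-second demonstrations, fixed rewards and a concurrent task. It may carry over to a physical board, so check as follows.

1. Give the lights-on and lights-out groups the same timing and instructions. Do not count on a short practice or clearer wording, which fail to eliminate the habit in the grid task.

2. Present rounds with zero, one, two, three, four and five green cups equally often.

3. Keep two error counts for each volunteer: green cups left shut and red cups opened. In the grid task, hiding raises the second and barely changes the first.

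4. Take each volunteer's rounds containing at least one red cup. Divide the number in which they reproduced the whole demonstration by the number of such rounds. A result of 0.5 or more marks a habitual copier. This procedure brings out the subgroup on grids, but has not been weighed against other designs or thresholds.

5. Compare the proportion of copiers in the two groups.

6. If copiers are rare in both, report the mean of each error type. That does not establish forgetting, because someone who aims to copy everything and gets it wrong can go uncounted.

7. If copiers are common in either, do not delete them and label the remainder memory loss. Darkness might suggest a recall test, or copying might be a fallback when cups and colours are too much to hold together, and the count cannot tell which. Report the whole sample, with the copiers' results also shown separately.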